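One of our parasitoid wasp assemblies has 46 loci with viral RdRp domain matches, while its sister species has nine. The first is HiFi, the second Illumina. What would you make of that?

Assuming both are genome assemblies, these are most likely endogenous viral elements, retrotransposon reverse transcriptases (RTs) or a mixture, and I'd suspect the sequencing technology explains much of the gap. In insects both tend to sit in transposon-rich regions and piRNA clusters, which HiFi resolves and short reads collapse or lose. Similar BUSCO scores won't rule that out, because they say little about repeats.

The next possibility is that 46 is inflated by retained haplotigs or by one degraded insertion giving several hits. A real expansion is also plausible, but could reflect duplication of a few old insertions rather than more infections.

I'd first see which profiles matched. The alignments behind Pfam's PF05919 and PF00680 have included RTs, so a stricter E-value won't reliably exclude them. If you used those, make a tree of each source alignment and, if it's mixed, build separate RdRp and RT profiles. Keep loci that score clearly higher against RdRp, leaving near ties unresolved.

Next, search both assemblies identically, unmasked, using tblastn or frameshift-aware DIAMOND at an E-value around 1e-5, since ORF-based searches miss decayed copies. Merge adjacent fragments within about 1 kb and search them against nr to remove remaining RTs. Then check HiFi depth and flanks. Half-depth loci with near-identical flanks on two contigs suggest haplotigs, which purge_dups can remove, although that shouldn't arise if you sequenced a single haploid male. Reads spanning from viral sequence into wasp sequence confirm integration.

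The most informative quick test of the gap is to map the sister's raw Illumina reads to the HiFi assembly and inspect those loci, comparing depth with single-copy genes. Coverage over elements missing from its assembly, or excess total depth across a group of related copies, points to assembly loss or collapse. If the species are too divergent for good mapping, search the reads against the translated elements. Assembling Illumina reads from the HiFi species, real or simulated, with the sister's pipeline also shows how many of the 46 survive short reads.

If the difference holds, cluster the elements and compare their flanks to count independent insertions. An intact empty site in the sister is good evidence of absence, whereas a contig break tells you nothing. PCR across a few junctions can settle the important cases, but I'd want long reads from both before making the copy number difference a headline result.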